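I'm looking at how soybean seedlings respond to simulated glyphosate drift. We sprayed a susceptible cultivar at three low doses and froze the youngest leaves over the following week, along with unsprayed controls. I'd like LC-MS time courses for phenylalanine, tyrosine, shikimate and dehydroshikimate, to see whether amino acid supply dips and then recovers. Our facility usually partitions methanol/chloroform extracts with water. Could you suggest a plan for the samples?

A quick run could hide a fall in phenylalanine or show a recovery that never happened. Glyphosate can raise arogenate, and a water partition changes around half of that compound into phenylalanine. The error could therefore vary with dose and day. Its size in soybean is uncertain, so begin with some sprayed and unsprayed leaves prepared both ways.

1. Add 400 µL of 2:1 methanol:chloroform, containing 25 µM norvaline, to 30–40 mg of frozen ground leaf. For absolute arogenate amounts, also include 10 µM ¹⁵N-arogenate and correct by its recovery. Leave the tubes on ice for an hour.
2. Clear the extract at 20,000 × g for 5 minutes at 4 °C. Take two 175 µL portions and add 75 µL of chloroform to each.
3. Give one portion 135 µL of cold 1% 2-amino-2-methyl-1-propanol at pH 10, and give the other the same volume of water. Your phenylalanine result depends chiefly on this buffer.
4. Vortex both for 5 minutes, repeat the spin, and freeze-dry up to 250 µL from each upper phase.
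5. Reconstitute each in 100 µL of 80% methanol, including 1 mM NaOH for the buffered portion only.
6. Inject onto a zwitterionic HILIC column, eluting with an acetonitrile/water gradient containing 5 mM ammonium acetate and 0.2% acetic acid.
7. At m/z 164.071 in negative mode, assign phenylalanine from its standard's retention time. Integrate the later peak separately as arogenate, which forms the same ion inside the instrument and cannot be distinguished by its fragments.

If the water portion has extra phenylalanine and reduced arogenate, conversion is occurring. Where arogenate is scarce relative to phenylalanine, expect the two to agree closely. Good recovery of added phenylalanine would not settle this, because it tests only for losses.

Build your phenylalanine time course from the alkaline portions and your dehydroshikimate time course from the water portions. Either will serve for tyrosine and shikimate.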